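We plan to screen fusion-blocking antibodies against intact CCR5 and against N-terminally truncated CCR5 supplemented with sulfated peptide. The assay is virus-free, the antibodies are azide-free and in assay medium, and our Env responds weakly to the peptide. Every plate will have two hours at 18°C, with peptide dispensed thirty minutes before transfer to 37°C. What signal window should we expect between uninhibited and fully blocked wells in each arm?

Preservative toxicity is a familiar worry in antibody screens, but your preparations avoid it.

I would look instead at running two different systems through one programme. Whenever candidates have different working ranges, the one further from the chosen setting gives less than it could. Enzymes that digest plant cell walls show this clearly: in a buffer far from its preferred pH, a strong enzyme hardly marks a leaf.

Your 18°C hold favours intact CCR5, so expect a usable window there and a narrow one with the truncated receptor, possibly severalfold smaller than it need be. Partial inhibition could vanish into the noise, and you might discard useful antibodies or abandon that arm.

The peptide binds quickly, but the subsequent engagement of truncated CCR5 appears to take hours and to depend on it. Dispensing it late therefore gives up the benefit of the hold. This has been established for only one Env, so compare schedules in antibody-free wells first. Add 200 μM peptide as you combine the cells, and hold truncated plates for two hours at their warmest fusion-free temperature, about 27°C. Intact plates remain at 18°C. Finish with two hours at 37°C, keeping the peptide present.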